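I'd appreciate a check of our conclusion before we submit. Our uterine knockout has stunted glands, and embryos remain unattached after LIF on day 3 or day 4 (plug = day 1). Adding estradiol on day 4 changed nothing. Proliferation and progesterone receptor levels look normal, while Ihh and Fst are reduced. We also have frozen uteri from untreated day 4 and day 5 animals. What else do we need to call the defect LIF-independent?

You need a later injection. Both doses may have preceded receptivity, because a blunted progesterone response can slow priming, and estradiol cannot supply the missing preparation.

Start with the freezer. Run Ihh, Hdc, Fst and Ltf on both mutant days, using day 4 controls as the reference. If the first three rise and Ltf falls toward that reference, the window has shifted. Persistently low targets would argue against waiting. A shift is documented in only one line, which makes this check worthwhile.

If day 5 matches best, give mutants either vehicle or 50 µg LIF intraperitoneally at 09:00 that morning. Add a day 4 LIF arm if supplies permit. Collect on day 6 after blue dye and stain for COX2. Attachment above the vehicle level would overturn your conclusion.

Next compare Bmp2 and Wnt4 in day 7 rescued mutants and day 6 controls. If they are low, extend priming by diapause in both genotypes. Use ovariectomy on day 4 morning, daily subcutaneous progesterone (2 mg) from day 5 onward, and subcutaneous estradiol (25 ng) with LIF (50 µg) on day 9. Examine decidua on days 11 and 13.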